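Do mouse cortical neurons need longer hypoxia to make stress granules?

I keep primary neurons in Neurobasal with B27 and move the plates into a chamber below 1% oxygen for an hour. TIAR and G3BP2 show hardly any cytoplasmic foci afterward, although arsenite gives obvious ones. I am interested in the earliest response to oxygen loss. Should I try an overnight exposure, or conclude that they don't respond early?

Stress granules appear when stress stalls translation initiation and untranslated RNA gathers with proteins. Whether brief hypoxia triggers this can depend on the medium. Neurobasal supplies roughly 0.23 mM sodium pyruvate, which can prevent hypoxic granules. That evidence is limited to glioblastoma cells, so test it in your neurons. Arsenite only validates your staining, and overnight hypoxia asks a different question.

Prepare three groups: your current medium, serum-free high-glucose DMEM with glutamine but no pyruvate, and the same DMEM with 1 mM pyruvate. Rinse and switch an hour ahead. Give every group a normoxic partner, particularly since neurons can be stressed by medium changes.

Remove half the liquid, flush for ten minutes with nitrogen and 5% CO2, and expose for one hour overall. Fix at once, before reoxygenation dissolves the granules. Count double-labeled foci in at least 100 neurons per condition, in triplicate.

If hypoxic granules appear without pyruvate, are suppressed by its return, and are absent in normoxia, pyruvate was masking an early response.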